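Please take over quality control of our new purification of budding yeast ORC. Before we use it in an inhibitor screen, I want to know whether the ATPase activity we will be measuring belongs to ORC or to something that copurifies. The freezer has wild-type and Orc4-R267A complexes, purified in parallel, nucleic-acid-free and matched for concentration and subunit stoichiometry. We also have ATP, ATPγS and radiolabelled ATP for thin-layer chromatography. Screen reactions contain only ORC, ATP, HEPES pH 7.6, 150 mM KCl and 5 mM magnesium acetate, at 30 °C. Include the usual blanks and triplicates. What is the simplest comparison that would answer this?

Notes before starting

The screen will report any ATP hydrolysis in the well, so I need a way to silence ORC while leaving its passengers alone. Orc4 R267 is the arginine finger that reaches into the Orc1 ATP site, and replacing it cripples hydrolysis while preserving assembly and ATP binding. That makes the mutant the natural comparison, provided the two tubes are otherwise alike.

Could the mutant look quiet simply because it holds less intact complex? Concentration and subunit stoichiometry are matched, so that is unlikely. Unequal DNA carryover would matter, since origin DNA suppresses ORC's ATPase and single-stranded DNA stimulates it, but both preparations are free of nucleic acid and the screen adds none. Nor should another ORC site keep the mutant running. Orc5 binds ATP without appreciable turnover, and the reaction has no added Cdc6 to contribute a second activity.

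The harder question is whether a contaminant could be present only in the wild type. A chaperone might discriminate between the complexes, but it would more probably cling to the mutant, which would shrink the difference and make me underestimate ORC's share. With parallel purifications and a single substitution at a catalytic interface, I see little reason to expect the reverse, and no reason to order more preparations. ATPγS would not help assign the activity either, because it competes at most ATPases, contaminants included.

I will run wild type against R267A at equal concentration in the exact screen buffer at 30 °C, using the screen's ATP concentration with radiolabelled tracer. That means a short TLC time course in triplicate, with no-enzyme blanks subtracted and initial slopes compared. If the mutant falls close to the blank while wild type hydrolyses steadily, I will attribute the activity to ORC and release the preparation. If it retains much of the wild-type rate, that portion is probably a contaminant and the preparation needs more cleaning. I am confident this one comparison will answer the question.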